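In activated primary human CD4+ T cells, avasimibe does more than block cholesterol esterification by SOAT (ACAT). At a non-toxic dose, it also suppresses glucosylceramide synthase (GCS). After 24 hours, plasma membrane hexosylceramide falls sharply, about as much as with the GCS inhibitor PDMP, and ceramide rises. If you confirm only that cholesteryl esters fall and cells survive, you risk crediting SOAT with a sphingolipid effect.

Hexosylceramide falls because GCS makes glucosylceramide, its main form in T cells. The ceramide rise could reflect unused substrate or a separate action of avasimibe, since losing GCS does not always raise ceramide.

In these cells, expect GCS suppression and plan controls from the start. In other cells, or with other doses or durations, first measure plasma membrane hexosylceramide and ceramide alongside esters. Dividing the hexosylceramide/ceramide ratio by its matched vehicle value gives a comparison independent of membrane recovery, but inspect each lipid too. A hexosylceramide fall calls for GCS controls even without a ceramide rise. If only ceramide rises, test SOAT genetically, and assay GCS before suspecting another route, because galactosylceramide can mask a glucosylceramide fall. If both lipids and GCS activity are unchanged, this confound is unlikely.

One way to assay GCS is to incubate 40 µg of lysate protein with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2 for 30 minutes at 37 °C. Separate the extracted lipids by thin-layer chromatography in chloroform/methanol/water (65:25:4) and quantify fluorescent glucosylceramide against vehicle and D-PDMP controls.

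You need no GCS controls to ask only whether avasimibe lowers esters or changes an outcome. Crediting SOAT is also sound when SOAT knockout reproduces the phenotype and avasimibe adds nothing in knockout cells.

Otherwise, include the SOAT inhibitor pactimibe, which causes no detectable GCS suppression in activated CD4+ T cells. Choose a non-toxic dose that depletes esters as much as avasimibe does. Also include the selective GCS inhibitor eliglustat or a GCS knockout. Matching PDMP alone does not implicate GCS, because in some cell lines PDMP also suppresses ceramide kinase activity and causes lysosomal cholesterol accumulation.

Favour GCS if only eliglustat or GCS knockout reproduces your phenotype, and SOAT if only pactimibe does, with sphingolipids unchanged. If both do, both pathways may contribute. Before attributing an avasimibe phenotype to cholesterol esterification, measure both sphingolipids and run vehicle, avasimibe, pactimibe and eliglustat (or GCS knockout) side by side.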